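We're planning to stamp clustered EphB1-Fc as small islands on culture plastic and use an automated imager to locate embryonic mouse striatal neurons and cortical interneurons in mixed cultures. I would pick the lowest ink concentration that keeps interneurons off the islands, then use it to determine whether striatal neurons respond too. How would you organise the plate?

Each cell's position reflects its own population's response to the deposited dose. On stripes, 10 µg/mL EphB1-Fc with 30 µg/mL clustering antibody repels interneurons and leaves striatal neurons even, whereas 50 with 80 makes striatal neurons accumulate. Your selection rule could therefore miss them.

This is not established for stamped plastic, so try a dose series, raising both reagents without assuming fivefold suffices. Match Fc controls in molarity and antibody, and score populations separately, correcting for island area. If striatal cells gather while controls stay even, use that ink. Otherwise, with even distributions throughout, report only no preference at those doses.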